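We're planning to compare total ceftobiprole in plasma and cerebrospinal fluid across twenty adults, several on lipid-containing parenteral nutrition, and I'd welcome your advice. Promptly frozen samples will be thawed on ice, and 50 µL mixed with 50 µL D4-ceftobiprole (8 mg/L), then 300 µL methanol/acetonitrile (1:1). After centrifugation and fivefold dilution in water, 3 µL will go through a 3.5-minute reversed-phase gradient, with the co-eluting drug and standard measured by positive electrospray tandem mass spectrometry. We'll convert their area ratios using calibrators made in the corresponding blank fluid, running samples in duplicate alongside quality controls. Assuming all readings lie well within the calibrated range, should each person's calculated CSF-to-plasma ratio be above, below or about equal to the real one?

Let's follow a ceftobiprole molecule out of the freezer. Its weak point is the β-lactam ring, which can open during a warm wait, especially in CSF that has lost carbon dioxide and turned alkaline. Losses before the standard arrives would go uncorrected, but we freeze promptly and thaw on ice, leaving little opportunity for appreciable hydrolysis.

Next our molecule meets its D4 twin. In plasma it is only weakly protein-bound, so the solvent releases it, and the two share essentially the same losses through the spin and the autosampler wait.

At the electrospray, it may compete with lipids from parenteral nutrition or material from haemolysed cells. Could that bias particular patients? We have diluted the sample fortyfold and injected just 3 µL, and most lipids are retained well beyond this polar drug. Even if its signal fell by 30%, its co-eluting twin's would fall equally. To distort the area ratio, suppression would have to differ sharply between two almost superimposed peaks, which is unlikely. Calibrators in the matching fluids cover any general difference between plasma and CSF.

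We should therefore expect each calculated ratio of total drug to be about equal to the real one, including in the patients on lipid nutrition.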